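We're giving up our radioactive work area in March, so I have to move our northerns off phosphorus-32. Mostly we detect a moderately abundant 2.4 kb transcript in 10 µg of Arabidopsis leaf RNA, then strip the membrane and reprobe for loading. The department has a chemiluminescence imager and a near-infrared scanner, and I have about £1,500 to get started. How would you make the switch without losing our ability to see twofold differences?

I'd use DIG-labelled antisense RNA probes with anti-DIG alkaline phosphatase and CDP-Star on your chemiluminescence imager. Sensitivity should be ample, and £1,500 should cover a starter kit, buffers and positively charged nylon.

Transcribe a 500 to 1,000 base probe from a PCR product carrying a T7 promoter. Hybridise overnight at 68 °C in DIG Easy Hyb with 50 to 100 ng/ml probe. Wash twice in 2× SSC at room temperature, then twice in 0.1× SSC at 68 °C, both with 0.1% SDS. Take several exposures and quantify only unsaturated ones.

RNA probes strip poorly, so measure loading by staining the membrane with methylene blue before hybridisation, using the 25S band. If reprobing is essential, use PCR-labelled DIG DNA probes at about 50 °C, which are less sensitive but easier to remove. Near-infrared probes allow target and reference detection together, but I'd choose them only if your signal proves strong.

Before March, run duplicate blots with 2.5, 5, 10 and 20 µg of RNA plus a familiar sample pair, comparing DIG with phosphorus-32. If the signal doubles at each step and the sample ratios agree, you can trust twofold differences across three biological replicates. Keep the membrane wet throughout detection, since drying causes stubborn background.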